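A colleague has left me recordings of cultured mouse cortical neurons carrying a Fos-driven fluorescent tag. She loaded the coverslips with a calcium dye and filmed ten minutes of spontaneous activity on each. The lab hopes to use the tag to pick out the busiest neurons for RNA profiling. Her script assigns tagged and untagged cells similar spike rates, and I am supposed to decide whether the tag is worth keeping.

I cannot reject the tag yet, because her script assumes that every neuron brightens equally per spike. That assumption fails in hippocampal slices, where Fos-induced CA1 pyramidal cells respond to an action potential with a smaller transient while keeping similar kinetics and intrinsic electrophysiology. For those cells, one set of inference parameters probably loses spikes, and matching estimates point to heavier firing or another firing pattern.

That knowledge has a small base and may not extend to cortical cultures, this tag or this dye. Comparing decay times would not settle it, so I need to patch.

Using her loading protocol, I will film tagged and untagged neighbours in current clamp while driving known spike counts, bursts included. Dividing tagged by untagged integrated ΔF/F per spike gives me g. If responses add up about linearly, the firing ratio is her tagged-to-untagged ratio of integrated ΔF/F per second divided by g, with uncertainty taken across independent cultures. I will also test how many known spikes her script finds in each group at her noise level. Then I can judge the tag.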